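A Gaussian process can turn noisy molecular simulations into a smooth free energy curve. If its noise is fixed at sampling error alone, any further mismatch has to be treated as real, and the curve develops spurious bumps. In general, denying a model enough room for error makes it invent detail.

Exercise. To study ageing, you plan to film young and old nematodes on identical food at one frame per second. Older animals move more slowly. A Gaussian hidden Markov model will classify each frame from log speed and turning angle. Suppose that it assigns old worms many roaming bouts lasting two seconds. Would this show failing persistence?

Solution. No, because this model also restricts error in advance, leaving unexpected observations to become structure. Thin Gaussian tails match the underestimated noise, and tiny bouts match the bumps. Single outliers force switches despite the logarithm, and turning angles grow noisier in slow animals, so age could seem to fragment behaviour.

Here the noise needs heavier tails. Reanalyse with Student's t emissions at five degrees of freedom, a common covariance and a strong, fixed switching penalty. Substitute a reversal flag for angle, and include acceleration, which tracks speed during dwelling. This procedure cannot assess two-second events, so use it to ask whether sustained bouts shorten with age.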